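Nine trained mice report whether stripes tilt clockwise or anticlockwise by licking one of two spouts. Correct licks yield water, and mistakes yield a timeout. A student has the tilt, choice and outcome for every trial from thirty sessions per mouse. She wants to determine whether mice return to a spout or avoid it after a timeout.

**1. Why might analysing all trials together mislead her?**

Disengaged mice keep licking one spout, piling up repeated errors. These can reverse the estimate even if engaged mice switch. Cutting session endings leaves earlier episodes untouched.

**2. How could she recognise this?**

She should fit logit P(right) = session bias + tilt terms + Σ(a_k·win_k + b_k·err_k), for lags one to seven. Each predictor is the earlier choice (right +1, left −1) when that outcome occurred, otherwise zero. Switching makes b_k negative. Contamination produces positive, nearly level b_k, and repetition that grows across successive timeouts.

**3. What should her primary analysis be?**

She should infer engagement using a GLM-HMM, a hidden-state logistic model, with tilt and bias inputs, repeated starts, and one to four states cross-validated by session. Steep psychometric curves identify engagement. After assigning trials at posterior 0.8, she refits engaged and disengaged sets with unchanged lags. Because reversal has narrow support and sorting can mimic switching, she also runs everything on simulated mice having states but no history effects.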